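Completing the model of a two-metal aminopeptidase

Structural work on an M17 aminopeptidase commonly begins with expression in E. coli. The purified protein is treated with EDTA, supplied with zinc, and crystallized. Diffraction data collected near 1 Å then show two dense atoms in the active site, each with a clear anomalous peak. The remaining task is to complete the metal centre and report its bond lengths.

Such peaks arise from anomalous scattering by either zinc or manganese, and refinement readily disguises the difference. Host manganese can persist at both sites through this treatment, though how commonly is uncertain. Before final refinement, therefore, measure fluorescence from a back-soaked crystal (manganese, 5.90 keV; zinc, 8.64 keV). Compare that crystal's anomalous maps across the zinc edge, at 0.98 and 1.305 Å. At the longer wavelength, zinc peaks shrink to about a fifth, while manganese peaks grow about 1.6-fold. Several neighbouring elements also show growth, so fluorescence must support the final choice.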